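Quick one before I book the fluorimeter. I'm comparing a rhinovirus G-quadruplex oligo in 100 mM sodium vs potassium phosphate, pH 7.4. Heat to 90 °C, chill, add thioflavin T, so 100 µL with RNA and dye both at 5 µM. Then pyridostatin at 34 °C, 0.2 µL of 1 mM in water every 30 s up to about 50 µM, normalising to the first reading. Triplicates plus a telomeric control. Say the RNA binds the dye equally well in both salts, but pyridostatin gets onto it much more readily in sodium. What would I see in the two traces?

Thioflavin T is bright when held on the quadruplex and nearly dark when free, so your signal follows how much dye remains bound. With equal dye binding in both salts, the difference should come from how readily pyridostatin displaces it. Each dose adds about 2 µM, or 0.4 equivalents relative to RNA.

The added water does dilute things, but 25 doses total only 5 µL, giving about 48 µM pyridostatin. That costs roughly 5% of the signal, or slightly more if dilution releases some dye. It is the same in both salts, so it can't produce a large drop or separate the traces.

Pyridostatin could also dim the signal optically, but it absorbs mainly in the ultraviolet. With excitation around 440 nm and emission near 490 nm, any filtering should be small and shared by both buffers. Finally, 30 seconds may not allow equilibration, especially if potassium holds the RNA in a fold that rearranges slowly. That would add to the separation you propose, though it means the midpoints may reflect access rates as well as affinity.

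You should see both traces start at 1, with the sodium trace falling earlier and more steeply, reaching half its signal at a lower pyridostatin concentration and heading towards a low plateau. The potassium trace should stay higher and decline later. If binding there is very poor, it will remain nearly flat apart from the small dilution loss, whereas if it is only moderately weaker, the curves may converge by the end of the roughly 12-minute titration. Read the gap as easier displacement in sodium, and report the midpoints as apparent half-displacement concentrations under this dosing schedule.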